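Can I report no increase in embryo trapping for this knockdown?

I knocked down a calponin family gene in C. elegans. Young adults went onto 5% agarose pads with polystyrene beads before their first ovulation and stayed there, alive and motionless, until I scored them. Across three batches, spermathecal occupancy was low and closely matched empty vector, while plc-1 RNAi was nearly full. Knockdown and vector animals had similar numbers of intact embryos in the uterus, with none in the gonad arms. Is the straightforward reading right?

Best answer: Your worms were already immobilized before they first ovulated, and that is the deciding detail. Every embryo you saw in the uterus got through the spermatheca while the animal was held still. So yes, you can report no detectable increase in trapping.

A normal count deserves suspicion when worms have crawled around until the moment they were killed. Movement may help push embryos out of a weak spermatheca, although this has not been tested directly, and such a knockdown can then fail on a pad. Your animals had no opportunity to crawl during transit. They also experienced the mounting itself, which is the other proposed reason for that discrepancy.

The remaining observations agree. The plc-1 result shows that you could detect trapping, and the uterine embryos show that ovulation continued on the pads. Give the occupancy for each group with sample sizes and confidence intervals, describe the mounting, and move on. Keep the claim to trapping, since you did not measure timing, and include the usual qualification that RNAi may be incomplete.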